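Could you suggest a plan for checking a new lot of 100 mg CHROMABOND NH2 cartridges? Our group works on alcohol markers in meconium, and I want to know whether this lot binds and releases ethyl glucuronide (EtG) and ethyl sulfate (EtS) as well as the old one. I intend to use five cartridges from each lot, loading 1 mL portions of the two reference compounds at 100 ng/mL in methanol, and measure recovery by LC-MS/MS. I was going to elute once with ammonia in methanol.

Your single elution suits this job. Ammonia in methanol causes trouble when a meconium extract is on the cartridge, because the eluate then carries large interferences. That is when you would take EtS off with ammonia in acetonitrile, wash with 1% formic acid in methanol, and take EtG off with 3%. You are loading reference compounds in methanol, so there are no meconium impurities to release, and ammonia in methanol recovers nearly all of both analytes.

Here is how I would run it.

1. Prepare one batch of loading solution and one fresh batch of eluent, so that both lots see identical liquids.
2. Set out your ten cartridges, alternating lots across the manifold. Add one from each lot as a solvent blank.
3. Condition each with 1 mL methanol and then 1 mL of 1% aqueous formic acid.
4. Load 1 mL of the standard, or plain methanol for the blanks. Wash with 1 mL methanol and dry under vacuum for 3 minutes. Keep the flow-through and wash, since they will show any failure to bind.
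5. Elute once with your ammonia in methanol, using the same volume and flow throughout, and collect both analytes in one vial.
6. Add equal amounts of deuterated standards to the eluates and to several 1 mL portions of loading solution that have bypassed the cartridges. Adding them at this point keeps them from correcting away the losses you want to measure.
7. Evaporate under nitrogen at 50 °C, redissolve in 100 µL of 0.1% aqueous formic acid, and inject.
8. For each analyte, divide the eluate's peak area ratio to its internal standard by the mean ratio in the unextracted portions. Multiply by 100 for percent recovery.

Go ahead with the one elution, and judge the new lot by comparing its mean recovery and spread with those of the old.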